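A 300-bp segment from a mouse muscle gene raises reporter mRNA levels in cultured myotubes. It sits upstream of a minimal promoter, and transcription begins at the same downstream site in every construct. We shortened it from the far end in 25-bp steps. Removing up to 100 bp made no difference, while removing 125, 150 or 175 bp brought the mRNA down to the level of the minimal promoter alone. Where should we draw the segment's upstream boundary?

Draw the boundary between the 100-bp and 125-bp cuts, and keep the active 200-bp fragment.

To see why, consider how each measurement arises. A construct's signal S is the baseline B plus some fraction A of the increase given by the full segment, whose signal is F. Thus S = B + A(F − B), which rearranges to A = (S − B)/(F − B).

A can approach zero because something necessary was removed or because what remains interferes. In an element that acts as RNA, the remnant of a dispensable hairpin may pair with the core and disable it. Consecutive cuts can share that defect, so one would cut past the whole structure and take the shortest active construct.

That reasoning requires the trimmed sequence to be in the transcript. This segment lies upstream of the start site, so every construct makes the same mRNA, with no remnant to misfold. Trimming from the far end also preserves the remaining sequence's distance from the promoter. The ordinary reading therefore applies. Go on to mutate candidate transcription factor sites in and around that 25-bp interval.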